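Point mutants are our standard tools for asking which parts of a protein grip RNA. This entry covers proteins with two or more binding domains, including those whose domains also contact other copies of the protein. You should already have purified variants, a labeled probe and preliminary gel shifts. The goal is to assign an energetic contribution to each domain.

Find out what is in each band before interpreting its Kd. A mutation that weakens RNA binding can also promote multimers, which a binding curve alone may conceal.

1. Titrate wild type and mutants in neighboring lanes over subnanomolar to micromolar concentrations, keeping RNA at trace levels. This exposes unexpectedly slow mutant complexes.
2. Measure size by gel filtration at a minimum of three protein concentrations covering the transition, and immunoblot the fractions. This step matters most, because charge and shape can also slow a band. Size that grows with concentration suggests multimerization.
3. Inject each component separately, since RNA can look deceptively large and protein may assemble unaided. Take uncertain stoichiometries to light scattering.
4. Challenge formed complexes with increasing unlabeled RNA. A faster complex suggests redistribution of surplus protein, but direct probe release cannot exclude a stable oligomer.
5. Reserve ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] for complexes of the same stoichiometry, because multimers could bias affinity either way. For the rest, record apparent Kd and size, then check against demonstrably monomeric deletions.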